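Benchmarking is supposed to tell us how closely lung cells made from stem cells resemble those from a donor. Culture both for equally long, however, and the faster-growing derived cells have time to drift from their identity. Staggering the start dates gives a fairer picture.

Movement scientists face a related difficulty when they measure how quickly nearly identical strides diverge. Different signals level off at different times, so fitting them all over one interval mixes rises with plateaus. In both fields, equal settings produce unequal tests.

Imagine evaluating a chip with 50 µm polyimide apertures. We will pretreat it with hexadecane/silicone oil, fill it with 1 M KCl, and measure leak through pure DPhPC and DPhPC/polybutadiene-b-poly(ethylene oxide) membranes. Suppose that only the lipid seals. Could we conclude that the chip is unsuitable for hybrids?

Once more, a single procedure covers two different subjects, and one may be far from its best under it. Where the others fixed a duration, we have fixed an oil. If it disfavours the hybrid, we could discard a perfectly serviceable chip.

On PTFE, in weaker salt, hybrids with one short version of this polymer are reported to leak with hexadecane/silicone oil and seal with hexadecane alone. DPhPC works with both. For our chip this is only a suspicion, although stronger electrolyte should increase the current through any leak.

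So cross the two compositions with the two pretreatments, using several independent membranes each. Re-forming a membrane won't do, because the oil remains. Take silicone-free chips for the 4% v/v hexadecane in pentane, and check capacitance to exclude plugs. If hybrids leak only with silicone, keep the chip and use hexadecane alone for both membranes.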